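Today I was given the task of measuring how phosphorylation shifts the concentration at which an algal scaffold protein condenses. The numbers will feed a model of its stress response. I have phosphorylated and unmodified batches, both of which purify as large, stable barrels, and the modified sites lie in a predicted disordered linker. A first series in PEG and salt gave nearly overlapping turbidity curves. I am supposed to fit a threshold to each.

I cannot fit these yet, because both curves might describe barrels sticking together. If assembly locks up the linker, any effect of phosphorylation could be hidden. I will image the samples, and if they contain irregular aggregates, repeat the series with dissociated protein.

Light scattering and circular dichroism across a urea titration will tell me the minimum that releases subunits in both batches without unfolding their cores. Without such a range, urea is no use to me. Suppose it is 2.5 M. I would premix protein in 3 M urea, then add an equal volume of buffered 2 M urea, 20% PEG and 200 mM NaCl. Every protein dilution must finish at the same urea concentration so that barrels do not return.

I will define each threshold by the appearance of droplets under the microscope. Values in urea will probably be too high for the model, so I want both forms of an assembly-defective mutant measured without it. That also checks that any droplets come from disassembly rather than denaturation.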